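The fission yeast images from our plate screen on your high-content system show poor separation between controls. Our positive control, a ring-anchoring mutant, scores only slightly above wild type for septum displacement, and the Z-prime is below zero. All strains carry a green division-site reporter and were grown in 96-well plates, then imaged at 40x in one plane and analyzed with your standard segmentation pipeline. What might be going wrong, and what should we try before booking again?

My best bet is that the analysis is missing the displacement. Standard segmentation can split septated cells in two or merge neighbors. Check the outlines on your existing images, then hand-score 50 dividing cells per control, measuring septum offset from the midpoint as a fraction of cell length.

If that separates the controls, send us the images so we can adjust the pipeline. Score only dividing cells, and try the fraction beyond the wild-type 95th percentile, since averages hide a displaced minority.

If it doesn't, suspect overgrown wells or a permissive temperature. Compare plate cultures with log-phase flask cultures using Calcofluor, which also shows septa your reporter misses. If the reporter is GFP-Bgs1, include both controls without it, since it partly suppresses ring sliding in pxl1 deletions and possibly other mutants. Switch reporters if the untagged pair separates better.

If cells are blurred or tilted, use lectin-coated glass-bottom plates and three to five planes. Book a controls-only pilot first, aiming for 100 septa per well.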